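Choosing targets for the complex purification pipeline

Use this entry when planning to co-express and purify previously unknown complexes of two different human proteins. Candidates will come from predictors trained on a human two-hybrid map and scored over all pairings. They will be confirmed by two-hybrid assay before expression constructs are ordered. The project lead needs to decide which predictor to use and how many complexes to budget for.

Base both decisions on pairs of different proteins. A predictor can rank among the best on a human map, and confirm well, while nominating almost only homodimers. A budget built on its overall hit rate would then count targets this pipeline cannot use.

1. Count self-pairs in each predictor's top list, because a pooled score conceals them. If every list has few, top-list precision needs little correction. If they are common, complete all the steps below.

2. Record the background rates. With N proteins, S self-interactions and E other interactions, use S/N and E/[N(N−1)/2]. The first is about forty times the second in the human map where the effect is known, which is the likely source of the high scores.

3. Mask self-pairs and training pairs for every model, and delete self-interactions from the held-out positives. Rebuild the top lists and recalculate precision and area under the precision-recall curve. Select the predictor on these figures, since they measure the task we need done. The original leader may still win.

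4. Evaluate self-pairs apart, against a random selection and a selection ranked by degree (number of training interactions). Self-interactors tend to be well connected, so this separates a model's skill from what degree alone provides.

5. Examine the masked list for hubs and repeated families, and compare it with ranking by the product of the two degrees. A long list may cover few distinct proteins or add little to that simple rule.

6. Assay pairs from the masked list beside known positive and random reference pairs, which show the assay's sensitivity and background. This list is the best starting point, but its yield may be low or high.

7. Report positives/(positives + negatives) for each pair type, with counts and confidence intervals. List autoactivators and failed tests separately, because they give no readable answer.

Order constructs and set the purification budget from the confirmed pairs of different proteins only.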